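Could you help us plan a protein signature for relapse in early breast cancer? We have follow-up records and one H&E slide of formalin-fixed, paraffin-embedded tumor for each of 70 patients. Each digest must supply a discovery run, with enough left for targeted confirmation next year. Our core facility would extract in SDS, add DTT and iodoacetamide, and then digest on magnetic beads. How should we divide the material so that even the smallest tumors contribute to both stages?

Peptides from an H&E slide come from a lysate that contains dye as well as protein. When DTT and iodoacetamide go straight into that mixture, recovery can fall to as little as a fifth of normal, probably through an effect of eosin. Equal peptide injections still identify similar numbers of proteins, so discovery could look healthy while your reserve vanishes. Small tumors would drop out first, biasing confirmation toward large ones.

Before dividing anything, ask the core to do the SP3 protein clean-up ahead of reduction and alkylation. That should bring recovery back to about the unstained level.

1. Lyse and de-crosslink using only 2% SDS in 300 mM Tris, pH 8.
2. Combine the cleared extract with a tenfold mass excess of beads over protein, or 200 µg if you microdissect. Shake for 10 minutes with 2.5 volumes of acetonitrile.
3. Collect the beads magnetically, discard the liquid, and rinse twice in 70% ethanol and once in acetonitrile.
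4. Only after those rinses, add 80 µL of 50 mM ammonium bicarbonate and reduce with 10 mM DTT (45 minutes, 50 °C).
5. Let the tubes cool and alkylate with 20 mM iodoacetamide (45 minutes, 22 °C, dark).
6. Digest at 37 °C overnight with one part trypsin to 50 parts protein, then for four hours with another equal portion.
7. Acidify to 1% formic acid before bringing acetonitrile to 95%. Allow 10 minutes for binding, rinse in acetonitrile and elute with 2% DMSO.

The effect's size in breast tissue is not established. Rehearse both orders on matched stained and unstained sections from several surplus tumors. Look for a stained-to-unstained fluorometric yield ratio near one for equal tissue, comparable missed cleavages, and clustering by patient.

Then assay every cohort digest, allocate a fixed peptide mass to discovery, and freeze the confirmation aliquot immediately.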